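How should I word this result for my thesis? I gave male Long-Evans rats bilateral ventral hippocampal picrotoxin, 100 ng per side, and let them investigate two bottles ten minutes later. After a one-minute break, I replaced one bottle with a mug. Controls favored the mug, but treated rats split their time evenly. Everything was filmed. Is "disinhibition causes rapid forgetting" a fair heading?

First rule out seizure activity and poor sampling. Even below the published "subconvulsive" 150 ng, most rats can show seizure signs without aversive stress. This varies by lab, so rescore your films for wet dog shakes, twitching, wild running and convulsions, and compare initial bottle exploration between groups. Unless the deficit persists without signs or reduced sampling, write "impaired novelty preference" and state both confounds. Only electrophysiology can exclude nonconvulsive seizures. Also avoid calling your delay hippocampus-independent, as dorsal inactivation can impair performance at sixty seconds.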